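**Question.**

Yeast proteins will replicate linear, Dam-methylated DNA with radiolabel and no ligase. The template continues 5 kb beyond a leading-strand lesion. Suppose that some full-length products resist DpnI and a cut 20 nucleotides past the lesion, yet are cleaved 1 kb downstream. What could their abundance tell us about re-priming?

**Model answer.** Daughters unwound without restart are the obvious concern, but with 5 kb beyond the lesion they migrate ahead of full-length DNA.

However, identity still rests on shared behaviour, and species that behave alike are summed. In chromatography, a peak from unwashed glass vials coincides with arginine and raises its reading. Here some lagging-strand daughters resist the near cut, for unknown reasons, and are also duplex 1 kb downstream. The abundance therefore overestimates re-priming and cannot alone establish it.

Sites should be staggered from about 20 to 85 nucleotides, which removes nearly all these contaminants while sparing longer re-priming gaps. Survivors of one, two and three enzymes should be resolved on native then denaturing gels. The shortest window leaving stalled and restart strands without Okazaki fragments gives a lower bound on re-priming.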